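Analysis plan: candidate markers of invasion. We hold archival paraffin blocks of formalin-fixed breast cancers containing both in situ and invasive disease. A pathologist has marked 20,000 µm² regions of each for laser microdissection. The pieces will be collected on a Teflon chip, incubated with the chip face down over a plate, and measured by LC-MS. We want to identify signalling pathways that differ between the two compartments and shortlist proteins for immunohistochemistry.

**Rationale.** Signalling proteins are often scarce, so any loss of depth will remove candidates before statistical testing begins. We will therefore prepare samples without dodecyl maltoside (DDM). Although customary for small inputs, it tends to reduce identifications in droplets suspended from Teflon, probably in part because there is little adsorption to offset. Even 0.02% can lower the total.

**Pilot.** This behaviour is not consistent across laboratories. We will verify it using at least five matched regions each at 0%, 0.02% and 0.2% DDM, searched separately. Identifications, coefficients of variation and missed cleavages will settle the choice. We will also inspect receptor coverage, since a little DDM may slightly favour membrane proteins.

**Preparation.**

1. Place 13 µL of aqueous 25 mM triethylammonium bicarbonate on each piece.
2. Set the chip face down on a prechilled 96-well plate to restrict evaporation.
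3. Decrosslink for 40 minutes on an open-lidded 90 °C block, and allow five minutes of cooling. Flag droplets that fall or lose much more than 1 µL.
4. Supply 2.5 µL of 10 ng/µL trypsin/Lys-C and incubate, suspended, for one hour at 37 °C.
5. Acidify with 1 µL of 10% formic acid, then centrifuge into conditioned C18 tips at 800 × g for one minute.
6. Acquire in random order and search with fixed cysteine alkylation disabled.

**Inference.** Proteins with similar intensity in tissue and in reagent or empty-membrane blanks will be excluded. We will normalise log intensities, average regions within each patient's compartments, and test paired differences at a 5% false discovery rate. Pathway enrichment will use the quantified proteins as its background. Staining candidates will be ranked by effect size and consistency across patients, and failure to detect a protein will not be read as proof of absence.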